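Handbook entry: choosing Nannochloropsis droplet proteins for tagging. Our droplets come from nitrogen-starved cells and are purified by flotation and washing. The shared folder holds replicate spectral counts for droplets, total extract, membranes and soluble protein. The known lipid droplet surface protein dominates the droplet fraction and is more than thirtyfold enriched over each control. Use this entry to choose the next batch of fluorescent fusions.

The coat protein is strongly enriched over every control. In crude preparations, contaminants and stray coat protein may flatten such ratios, so abundance alone must qualify candidates. This preparation shows no such flattening, so select by enrichment as usual.

1. Divide each reproducibly detected protein's share of the droplet fraction by its share of each control, because contaminants have different sources.
2. Shortlist proteins with ratios approaching the marker's, since it shows how a resident behaves here.
3. Check fusions against a neutral lipid stain, because copurification does not prove location.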